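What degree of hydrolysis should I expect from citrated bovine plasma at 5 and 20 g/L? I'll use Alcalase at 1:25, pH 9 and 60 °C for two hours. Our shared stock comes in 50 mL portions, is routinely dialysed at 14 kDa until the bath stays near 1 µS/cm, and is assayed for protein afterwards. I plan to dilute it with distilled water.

Best answer: Feeding biological material to an enzyme raises the question of what else goes in. Co-extracted substances from cat faeces, for instance, can stall PCR and conceal parasites. Plasma can also hamper its own digestion when its small solutes are still present, losing about a third of the hydrolysis even at your lower loading.

Your stock's routine preparation removes those solutes, and its protein value is taken at the right stage. These are the conditions under which plain dilution gives a fair series. Dilute as planned, calculate enzyme from the stated concentration, and expect roughly 19% at both loadings.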